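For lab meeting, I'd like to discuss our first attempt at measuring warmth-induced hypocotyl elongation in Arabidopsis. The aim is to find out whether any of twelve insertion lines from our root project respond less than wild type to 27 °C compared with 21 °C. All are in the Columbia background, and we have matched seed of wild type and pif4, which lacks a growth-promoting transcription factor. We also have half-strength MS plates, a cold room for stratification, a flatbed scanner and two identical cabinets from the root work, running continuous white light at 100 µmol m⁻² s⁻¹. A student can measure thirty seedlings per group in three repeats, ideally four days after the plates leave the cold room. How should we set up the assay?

I am looking for lines that respond less, so wild type has to respond strongly enough for a partial loss to show. The shared background and matched control seed remove the obvious genetic worry, and pif4 shows me what a failed response looks like. Thirty seedlings in three repeats should be ample, provided the length difference is comfortably larger than the error in tracing a scan.

Will it be? These cabinets were set up for roots. Continuous white light at 100 µmol keeps hypocotyls very short, and I know that in Arabidopsis blue light, acting through cryptochrome 1, restrains PIF4 and warmth-induced elongation. After four days, wild type might gain only a millimetre or less. I might distinguish pif4 and still miss a line with half the normal response.

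Growing them longer would cost time without lifting that inhibition. Short days would lengthen hypocotyls, but also at 21 °C, and would make the result depend more on the clock. Dimmer white light would help, though it retains some blue. Continuous red light removes the cryptochrome brake while keeping phytochrome B, a principal temperature sensor, active. That seems the best fit for four days. It could miss a defect specific to blue signalling, which I can accept in a first screen.

So I will fit both cabinets with red LEDs, or red filters that exclude blue, at a matched intensity of roughly 30 to 50 µmol. We will stratify on half-strength MS, give all plates one day at 21 °C to germinate, move half to 27 °C, and scan on day four. I will compare each line's proportional response with wild type's, using repeats as the replicates.

I am fairly sure this will widen the response, but I do not know by how much in our cabinets. The student will first run only wild type and pif4, and sow the twelve lines once those separate clearly.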